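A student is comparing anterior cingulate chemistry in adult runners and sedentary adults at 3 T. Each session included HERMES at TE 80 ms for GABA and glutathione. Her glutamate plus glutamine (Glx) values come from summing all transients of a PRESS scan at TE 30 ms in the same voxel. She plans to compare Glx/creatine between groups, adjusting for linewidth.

1. What would a hasty review get wrong?

It would reject her Glx because the transients were summed, although summing itself is harmless.

2. When is concern justified?

It applies to long-TE HERMES Glx. In adults, its sum estimate usually has greater relative spread than its GABA difference estimate and can track linewidth. Neither reliably ranks people like short-TE PRESS, even rescaled. Labs' findings vary, so HERMES users should check against paired PRESS.

3. What should she do?

Her Glx already comes from short-TE PRESS, so she should run the planned comparison with routine quality checks.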